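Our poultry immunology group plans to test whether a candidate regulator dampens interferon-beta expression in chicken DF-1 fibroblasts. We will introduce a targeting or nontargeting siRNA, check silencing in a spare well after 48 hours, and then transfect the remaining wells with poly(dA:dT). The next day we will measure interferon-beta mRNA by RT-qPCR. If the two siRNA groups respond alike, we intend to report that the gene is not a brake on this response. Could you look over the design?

The most valuable change is to measure your candidate's transcript in the stimulated wells at the final harvest. The spare well tells you only that silencing worked before the DNA went in.

In human tamoxifen-resistant T47D and MCF7 cells, FGFR1 mRNA silenced by a stable hairpin returns partly or completely after 24 hours of transfected poly(dA:dT). This has not been established for siRNAs, chicken cells or your gene, so start with a check that costs little more than another primer pair.

1. Set up nontargeting and targeting siRNA wells, and split each set between mock treatment and poly(dA:dT). Harvest them together, and repeat the experiment on at least three separate occasions.
2. Use each RNA preparation to measure interferon-beta, the candidate and reference genes that are stable under stimulation.
3. Normalize the candidate to the references. Divide the targeting value by the nontargeting value for the mock pair, and do the same for the stimulated pair. Keep the targeting wells in this comparison even if the controls look steady, because FGFR1 in the human control cells does not move at all.
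4. Compare the two ratios. If both were about 0.2, for example, you would have 80% depletion in either condition and could keep using the siRNA. A shift from 0.2 to 0.8 would leave only 20% depletion at harvest.
5. If the gap narrows, blot for the protein at several times during stimulation, and include wells given the DNA delivery reagent alone. Recovered mRNA does not by itself show that protein came back in time to matter.
6. If the protein also recovers, try a knockout first, or an acute inhibitor if a suitable one exists.

Report matching interferon responses as a negative finding only if the candidate remains depleted in the stimulated wells. If its transcript has recovered, report the experiment as inconclusive.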